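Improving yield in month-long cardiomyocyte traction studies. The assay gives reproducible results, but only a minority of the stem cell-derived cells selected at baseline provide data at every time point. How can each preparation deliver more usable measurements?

The biggest gain usually comes from keeping cells attached, since weeks of beating pull them off their patterns. First, check existing images to classify each loss as detachment, death, crowding or a failed recording, and tackle the largest category.

If healthy cells peel away, couple the matrix protein covalently to the gel and use gentle, warm half-medium changes. If imaged cells deteriorate while unimaged neighbors thrive, reduce the light and session length, and control temperature, CO2 and evaporation. If both weaken and die in standard glucose medium, try keeping them in lactate selection medium throughout (glucose-free RPMI/B27 with 4 mM sodium DL-lactate). Cells returned to glucose start out stronger but can die sooner, especially on stiff gels. This varies between labs, so compare retention and force in both media for the full month before switching. If patterns become crowded, improve cardiomyocyte purity and seed more sparsely. For failed recordings, use gridded coverslips to relocate cells, and check focus and pacing capture while there is still time to repeat the movie.

Choose baseline cells five to seven days after plating, once early losses are over, and enroll more than you need. At 30% retention, 30 complete records take about 100 starting cells, ideally spread across several gels.

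Incomplete records are usable too. A mixed-effects model, with cells nested within gels and differentiations, can include them without further experiments. Compare baseline forces of lost and retained cells, because selective detachment of the strongest can bias even that analysis. If you only need the average time course, measure separate sister gels at each age and reserve tracking for questions about individual cells.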